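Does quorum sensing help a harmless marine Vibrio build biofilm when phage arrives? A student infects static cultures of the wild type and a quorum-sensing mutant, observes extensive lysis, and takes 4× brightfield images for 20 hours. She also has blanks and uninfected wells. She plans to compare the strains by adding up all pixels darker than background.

**What could mislead her?**

After lysis, matrix-deficient cells can form large aggregates absent from wild type. Counting them can conceal a mutant's defect.

**What should she do?**

She should image a matrix synthesis knockout with phage, since her controls may never aggregate. She should then apply one maximum object area to all wells, rejecting the knockout's aggregates while keeping mature wild-type colonies.

**When can she trust this?**

Evidence across species is thin. The sizes must separate, fresh infected knockout wells must score near zero, and matrix staining must confirm her ranking.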